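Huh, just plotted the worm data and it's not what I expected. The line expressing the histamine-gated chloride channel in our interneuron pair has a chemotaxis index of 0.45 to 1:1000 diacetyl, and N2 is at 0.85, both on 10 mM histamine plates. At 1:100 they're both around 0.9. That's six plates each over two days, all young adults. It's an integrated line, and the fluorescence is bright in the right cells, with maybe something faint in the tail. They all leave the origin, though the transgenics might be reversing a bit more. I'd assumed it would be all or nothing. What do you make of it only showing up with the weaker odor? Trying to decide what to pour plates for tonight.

That looks like a plausible partial phenotype. Strong diacetyl recruits AWC as well as AWA, and both feed several interneurons, so parallel routes could cover for your pair until the signal gets weak. An index of 0.9 is also near ceiling, which can hide a defect. Extra reversals would fit, since interrupted runs cost more in a weak gradient.

The main alternative is that the line is just worse at chemotaxis, through its insertion site, background or transgene load. So tonight I'd pour plates with and without 10 mM histamine from one batch of agar, adding the histamine once it cools to about 55°C. Run both strains on both at 1:1000 and 1:10,000. Six plates per condition makes 48, split over two days, plus a few spares. If that's too many, drop 1:10,000.

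Give the worms 20 to 30 minutes on the matching plate type beforehand, and keep the final transfer quick or include histamine in the buffer so they don't start recovering. Make the diacetyl dilutions fresh and score blind.

If the line matches N2 without histamine, the defect depends on silencing, and you can move on to a full dilution series. If it stays near 0.45, outcross it four to six times or try an independent line. Incomplete silencing could also give a partial effect, so pour a few 20 mM plates for both strains if you have time. A bigger defect in the transgenics alone would point that way.

Use the spares to count reversals off food, without odor, for about five minutes in 10 to 15 worms per condition. If histamine raises the transgenics' rate there too, the pair may be setting baseline turning, and testing dilute isoamyl alcohol will show whether the defect extends beyond diacetyl.

The faint tail signal could just be gut autofluorescence, so compare N2 at the same exposure. If it's really a neuron, confirm the result later with a second promoter.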